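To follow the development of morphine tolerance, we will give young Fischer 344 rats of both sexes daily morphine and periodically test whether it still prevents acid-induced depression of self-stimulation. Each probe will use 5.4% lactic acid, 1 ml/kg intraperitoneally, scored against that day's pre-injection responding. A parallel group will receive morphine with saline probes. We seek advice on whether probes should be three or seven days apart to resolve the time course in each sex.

Review: Chronic morphine might alter self-stimulation by itself, but the group with saline probes will reveal that.

Both schedules, however, assume that a single probe strength is a passing disturbance for every subject. When one group is more sensitive, its response can outlast the interval, and scoring each session against its own starting point conceals the accumulated damage.

Here the females are at risk. Once morphine stops protecting them, a probe could leave them with little responding to lose. Later probes would then produce small drops, which could be read as continuing analgesia and hence slower tolerance.

Neither interval can be approved at this concentration. Females of this strain can show as much depression of maximal rate at 1.8% as males do at 5.4%, despite matching baselines. A single 5.4% injection can almost eliminate their responding and leave it below baseline two weeks on. That observation rests on few animals, its cause is unknown, and findings on the sex difference vary between laboratories, so the applicants should check their own colony.

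They should first pilot ascending concentrations in each sex, avoiding 5.4% in females, and select similar partial reductions in maximal rate, probably near 1.8% and 5.4%. The time taken to regain the original baseline should then set the interval, with recovery confirmed in each rat before each probe.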